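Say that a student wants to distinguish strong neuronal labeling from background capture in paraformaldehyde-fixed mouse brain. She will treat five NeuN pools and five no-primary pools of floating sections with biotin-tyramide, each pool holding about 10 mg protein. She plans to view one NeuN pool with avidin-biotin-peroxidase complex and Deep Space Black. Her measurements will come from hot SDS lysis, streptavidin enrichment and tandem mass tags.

1. Should she discard the pool she views?

No. It should give relative abundances similar to the unstained pools, so discarding it could waste a good replicate.

2. What should change for her background controls?

She should stain one no-primary pool too, so that both sides of the comparison receive equal handling.

3. With little evidence to lean on, how can she confirm agreement?

She should lyse all ten alike, tag them separately and compare profiles within groups. When the stained pools fall within replicate scatter, she should estimate enrichment over background from all ten.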